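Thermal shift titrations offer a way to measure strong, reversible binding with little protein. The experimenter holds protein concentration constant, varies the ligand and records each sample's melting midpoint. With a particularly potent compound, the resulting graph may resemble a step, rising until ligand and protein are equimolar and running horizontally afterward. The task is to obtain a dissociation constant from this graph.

Make the binding model pass through the ligand-free midpoint and the first point atop the step. Leave subsequent points unfitted. Equilibrium theory predicts further increases, so including them exaggerates Kd, sometimes more than tenfold. Slow dissociation is the suspected reason for the flatness.

Measure active protein, Pt, carefully and concentrate doses around 0.5–2 equivalents. At the first saturating total ligand concentration, Lt,

Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku).

Obtain Ku, the unfolding constant at Tm, from the Gibbs–Helmholtz equation using the ligand-free protein's parameters. Extrapolate Kd to the desired temperature with the binding enthalpy.

Then repeat at a pH that weakens binding, using the corresponding unfolding parameters, and correct both results for protonation. For sulfonamides and carbonic anhydrases, pair pH 7 with pH 5 and use

Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))],

where the pKa values refer to sulfonamide and zinc-bound water, respectively. Look for agreement within about twofold.

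This remedy is thinly tested, so validate new systems by calorimetry under nanomolar-affinity conditions. It excludes covalent binding and plateaus that begin well past equivalence.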